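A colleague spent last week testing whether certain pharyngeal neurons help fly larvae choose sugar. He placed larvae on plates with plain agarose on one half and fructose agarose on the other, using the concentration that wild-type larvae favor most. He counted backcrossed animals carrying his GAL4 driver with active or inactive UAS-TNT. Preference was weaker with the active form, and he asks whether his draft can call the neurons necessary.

The draft can report only a genotype difference. In an odor assay, the active strain can apparently weaken attraction without a driver, despite backcrossing and an optimal dose. Inactive TNT cannot reveal that. Whether taste is affected needs checking.

He should cross both TNT lines to his background strain and pilot them alongside driver with inactive TNT. After fixing the lowest fructose concentration that all three prefer strongly and similarly, he should test all four genotypes together. Necessity requires silenced larvae to score significantly below both driverless active TNT and driver with inactive TNT.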